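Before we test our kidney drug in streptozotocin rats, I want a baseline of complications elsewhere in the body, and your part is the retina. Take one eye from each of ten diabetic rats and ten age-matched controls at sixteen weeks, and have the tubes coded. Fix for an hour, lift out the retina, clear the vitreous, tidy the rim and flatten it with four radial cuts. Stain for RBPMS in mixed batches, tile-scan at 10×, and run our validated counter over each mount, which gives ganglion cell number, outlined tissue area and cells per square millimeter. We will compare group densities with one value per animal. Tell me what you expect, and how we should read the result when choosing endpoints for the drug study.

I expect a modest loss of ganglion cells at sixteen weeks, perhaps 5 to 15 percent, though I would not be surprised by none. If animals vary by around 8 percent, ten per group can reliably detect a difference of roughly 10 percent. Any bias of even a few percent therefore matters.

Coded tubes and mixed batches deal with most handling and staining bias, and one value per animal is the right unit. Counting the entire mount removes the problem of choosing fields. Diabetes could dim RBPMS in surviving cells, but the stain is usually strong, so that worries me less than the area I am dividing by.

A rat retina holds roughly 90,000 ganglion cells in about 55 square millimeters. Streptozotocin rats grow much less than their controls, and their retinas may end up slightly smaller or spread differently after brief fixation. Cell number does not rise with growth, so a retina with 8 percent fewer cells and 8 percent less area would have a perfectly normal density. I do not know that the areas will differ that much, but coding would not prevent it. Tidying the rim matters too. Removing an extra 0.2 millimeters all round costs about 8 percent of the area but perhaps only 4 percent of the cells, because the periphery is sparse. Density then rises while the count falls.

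So neither number is safe unless the mounts cover the same anatomy, and I have to ask whether they will. A strip that narrow is easy to lose unnoticed, and diabetic tissue might tear or cling to the vitreous more, even in coded tubes. That could conceal real loss in the density or create a false loss in the total.

The scans let me take the rim out of the comparison. I will center every mount on its optic disc, choose the widest circle that stays within the preserved margin of all of them, and calculate each animal's density inside it, leaving out the gaps at the cuts. Smaller eyes could still pack cells more tightly, so I will record eye diameter before opening them.

I would adopt the endpoint if diabetic density is clearly lower within that circle. If a group difference in whole-mount density shrinks there, I would suspect unequal trimming. A null result would leave small or purely peripheral losses open.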